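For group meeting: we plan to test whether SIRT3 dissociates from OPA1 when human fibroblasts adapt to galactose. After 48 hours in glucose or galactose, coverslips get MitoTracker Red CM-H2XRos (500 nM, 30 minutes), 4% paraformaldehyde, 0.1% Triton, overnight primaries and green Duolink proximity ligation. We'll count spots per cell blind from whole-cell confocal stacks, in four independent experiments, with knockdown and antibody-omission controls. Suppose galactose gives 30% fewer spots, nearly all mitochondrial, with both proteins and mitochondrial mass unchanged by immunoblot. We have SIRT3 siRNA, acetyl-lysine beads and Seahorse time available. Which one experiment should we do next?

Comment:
Before building on a 30% drop, we need to ask what else differs between the coverslips by the time we image them. Lower protein abundance or fewer mitochondria would be the simplest explanations, but the immunoblots argue against both. Nonspecific ligation is covered by our knockdown and omission controls, and the mitochondrial location of the spots is reassuring. Galactose can also remodel the network, so neighboring spots might merge, although whole-cell stacks limit that problem unless the signal is crowded.

The MitoTracker is harder to dismiss. CM-H2XRos is the reduced form, which must be oxidized to become the fluorescent cation that accumulates according to membrane potential. After 48 hours in galactose, our fibroblasts should rely more heavily on respiration, and both dye oxidation and uptake may have changed. The same 500 nM for 30 minutes could therefore leave quite different amounts in the two sets of mitochondria. That is a generous dose, and the chloromethyl group attaches to protein thiols, so the difference survives fixation and Triton.

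Extra dye would sit in the very compartment where we count. It could perturb mitochondria while the cells are alive, modify proteins near our epitopes, or dim green spots below the counting threshold. We do not know that any of these happens, but each could produce fewer spots with unchanged immunoblots. Blinding and four repeats would faithfully reproduce such a bias, and our specificity controls would not expose it.

Acetyl-lysine pulldowns, SIRT3 siRNA and Seahorse measurements would tell us about acetylation or respiration, but all could show changes in galactose whether or not the two proteins separate.

We will therefore repeat the glucose versus galactose ligation assay with and without MitoTracker on parallel coverslips, keeping solvent, imaging and thresholds identical. Counting per cell needs no mitochondrial stain. If the drop persists without dye, reduced proximity becomes credible, and if it disappears, the stain was responsible. An artifact is only a risk, but we are fairly sure this test comes first.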